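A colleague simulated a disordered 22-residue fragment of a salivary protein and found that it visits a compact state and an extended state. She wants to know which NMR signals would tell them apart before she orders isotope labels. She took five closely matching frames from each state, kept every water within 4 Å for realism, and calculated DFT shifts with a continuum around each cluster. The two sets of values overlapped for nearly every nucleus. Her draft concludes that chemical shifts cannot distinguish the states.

That conclusion is premature. Each frame freezes a different water arrangement, which an experiment would average away. With five frames, the resulting scatter can hide most conformational differences.

She should relax each peptide with PM7 inside its frozen shell, delete the waters, and recalculate GIAO shifts in continuum alone (COSMO, ε = 78.4). Amide proton shifts will come out too low, but an offset shared by both states cancels. Amides that trade water for an internal hydrogen bond need caution because their offset may change.

Before that DFT run, she should try UCBShift-X or SPARTA+, which cover fewer nuclei but cheaply separate states at least as well. For each method, she should calculate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2] from the within-state standard deviations s. Every nucleus needs scoring, since atom type is a poor guide. The minority exceeding 3.29 in several methods are her best labeling candidates.

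Results differ between laboratories, and sharper separation does not prove accuracy, so she should check whether removing water actually shrinks her denominators.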